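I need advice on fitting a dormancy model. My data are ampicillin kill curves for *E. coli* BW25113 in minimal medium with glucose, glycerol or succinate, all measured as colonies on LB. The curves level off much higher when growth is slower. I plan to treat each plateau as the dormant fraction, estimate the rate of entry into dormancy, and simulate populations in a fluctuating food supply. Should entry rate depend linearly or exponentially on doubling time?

Those plateaus cannot yet distinguish the two functions, because their trend may largely reflect recovery on LB. Wall-damaged survivors that would regrow in minimal liquid can die on rich agar. Your fastest condition could read tens of times too low while the slowest reads about right. A fit would turn that bias into a steep change in entry rate, and every simulation would inherit it.

First remeasure the plateaus by most probable number (MPN).

1. Collect pretreatment and plateau samples for every carbon source. Wash them and restore their volume in their own medium without ampicillin.
2. Dilute each tenfold in that same medium, 50 µL into 450 µL, continuing beyond the last viable cell. Three series are the minimum, but leave about fivefold uncertainty either way. For fitting, use eight or more and several independent cultures.
3. Incubate at the growth temperature with evaporation controlled until the number of turbid wells is stable. Allow lag plus about 28 doublings, which is nearly four days at a three-hour doubling time.
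4. Solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for viable cells per mL, λ. Here nᵢ is the number of wells at dilution i, pᵢ the number positive, and vᵢ the mL of original sample in each. Divide plateau λ by pretreatment λ.
5. Plate the same suspensions and compute MPN-to-colony ratios, which should be near one before treatment. If the treated ratios vary with carbon source, fit the MPN fractions.
6. Give each log₁₀ count a standard error of about 0.58/√n, for n wells per dilution, and propagate it when comparing functions.

Do not rescale your old curves with a borrowed factor, because the evidence is too narrow to supply one.

Finally, even an accurate plateau need not be a dormant fraction. Cells that were growing before ampicillin can survive it. Image cells before exposure and through regrowth, or describe your fitted quantity simply as survival.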